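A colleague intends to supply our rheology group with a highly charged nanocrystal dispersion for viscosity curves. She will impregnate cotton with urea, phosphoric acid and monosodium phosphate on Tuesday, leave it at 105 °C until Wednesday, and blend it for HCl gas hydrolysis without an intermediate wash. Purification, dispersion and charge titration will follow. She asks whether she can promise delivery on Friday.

Heating until dry is the routine approach, but here it ends the cure too soon. Unwashed cotton from a shortened cure turns black almost immediately in HCl gas at room temperature, and the change is permanent. She could lose the entire rheology batch.

She should hold the mixture at 105 °C for 72 hours with the fumes vented, which avoids the blackening. Dryness on Wednesday is no reason to remove it, and neither is a little surface browning. Hydrolysis cannot then begin before Friday, so she should promise the dispersion for the following week.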